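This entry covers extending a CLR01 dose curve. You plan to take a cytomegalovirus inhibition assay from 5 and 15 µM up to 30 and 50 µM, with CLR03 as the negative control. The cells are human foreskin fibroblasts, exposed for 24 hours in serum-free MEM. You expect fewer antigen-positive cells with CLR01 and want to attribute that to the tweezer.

Do not extend CLR03 along with CLR01. Above about 17 µM it lowers metabolic viability under these conditions, even when infection looks normal, so it stops being an inert control. CLR01 remains tolerated at 50 µM.

Retain the 5 and 15 µM pairs as your evidence of specificity. Run MTT in parallel, and check that CLR03 wells resemble vehicle in viability, cell count and staining. Test 30 and 50 µM CLR01 against vehicle, and state that those doses have no matched control.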